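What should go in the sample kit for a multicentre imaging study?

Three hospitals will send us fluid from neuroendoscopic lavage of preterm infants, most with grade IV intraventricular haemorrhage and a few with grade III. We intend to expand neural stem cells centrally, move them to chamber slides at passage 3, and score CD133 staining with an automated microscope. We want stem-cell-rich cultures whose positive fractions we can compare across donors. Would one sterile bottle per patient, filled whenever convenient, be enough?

Put a prelabelled 50 mL syringe in every kit, with a card saying, "Collect the first CSF here before any irrigation fluid enters. Add nothing afterwards."

In grade IV haemorrhage, that first bloody sample grows into cultures with approximately two thirds CD133-positive cells at passage 3, and lavage fluid into cultures with approximately a quarter. The difference is in the cultures themselves, so counting by microscope won't remove it. If your bottle is filled whenever convenient, one hospital may send early CSF and another late washings, and you could mistake a collection habit for a large difference between patients. A bottle holding both would probably be less pure than the first sample alone.

The advantage hasn't been established in milder bleeds, but a separate syringe costs so little that I would use it for your grade III infants too.

Brief all three surgical teams before recruitment and have them record when the syringe was filled. Then plate each syringe on its own, and make your donor comparisons on slides from those cultures.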